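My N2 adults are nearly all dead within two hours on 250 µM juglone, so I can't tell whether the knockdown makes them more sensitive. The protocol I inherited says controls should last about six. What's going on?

My best bet is that the dose is simply too high for your conditions. Juglone potency varies a lot between labs, and because it decays quickly, the six hours may have come from older plates or stock.

The causes I'd consider, in order, are these:

- Your effective dose is higher. Fresh juglone hits harder, and liquid exposure generally kills faster than agar. Check the original format and your dilution (250 µM is about 44 µg/ml), then fix the interval between preparation and use.
- Your worms are more fragile. Check which age the protocol used, because day 1 adults can be especially sensitive to juglone, with resistance peaking around day 3. Contamination and rough handling also matter, so use clean, well-fed, tightly staged adults. RNAi bacteria can also shift the baseline.
- The solvent is contributing. Keep ethanol or DMSO at about 1% or less.
- You're counting paralysed worms as dead. Move a few to plain seeded plates and recheck after a couple of hours.

To separate these in a day, run control RNAi worms on solvent alone and 50, 100, 150 and 250 µM, with about 30 per dose, scoring hourly. The age effect varies between labs, so check it by running day 1 and day 3 adults side by side. Deaths on solvent alone implicate the worms or vehicle. Otherwise, choose the dose and age giving a median of six to eight hours, and always compare knockdown and control at the same age on the same batch, made from fresh stock protected from light.

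If juglone stays erratic, paraquat or sodium arsenite is more stable.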